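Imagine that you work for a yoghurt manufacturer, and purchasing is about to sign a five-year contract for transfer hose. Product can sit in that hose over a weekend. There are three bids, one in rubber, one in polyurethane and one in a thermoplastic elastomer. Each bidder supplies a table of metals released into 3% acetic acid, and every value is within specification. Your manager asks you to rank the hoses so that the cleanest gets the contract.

You could sort those tables in a minute, and you might put the worst hose first. We all learn that acid dissolves metals. With elastomers, however, the harsher liquid depends on the element and the formulation. A hose that yields almost no lead to acid can yield a hundred times as much to 50% ethanol, our usual dairy simulant. Nickel can jump as well. Perhaps ethanol draws out metals bound to organic additives, but that is unproven.

So get samples, and expose separate replicates to each liquid, at 2 mL per cm² for ten days at 40 °C. Run blanks for both and measure by ICP-MS. Why keep the acid? It generally pulls out more zinc and aluminium, and from certain rubbers more lead.

Now build your table. For every hose and every element, enter the larger of the two concentrations. Compare those entries with the limits, and rank the hoses that pass.

The evidence is too thin to choose by polymer family. And if a failure decides the contract, verify it in yoghurt, because simulants are imperfect.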